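Read a gel shift hastily, and you'll say that all the DNA missing from the free band is properly bound to your protein. Some may simply have precipitated. A ligand that prevents precipitation then restores free DNA, and you report a loss of affinity that is exaggerated or even imaginary.

Sports scientists face something similar when they score rehydration as drink minus urine. A rich milk drink can be poorly absorbed, so water leaves in the stool while the arithmetic records it as kept. In both fields, material with several possible fates gets booked under just one.

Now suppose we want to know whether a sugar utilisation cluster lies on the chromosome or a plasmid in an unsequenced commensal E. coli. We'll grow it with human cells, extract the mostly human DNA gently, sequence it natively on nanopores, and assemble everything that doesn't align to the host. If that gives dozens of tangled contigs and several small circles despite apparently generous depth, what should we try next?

Notice that we identified our material purely by elimination. Whatever else slips through acquires the same label. Human repeats that fail to align are our precipitate and our stool water. They make the depth look better than it is, and they can knot the graph and pose as plasmids, leaving our cluster without a trustworthy address. Another flow cell would supply more of the same mixture.

So stop assuming that non-host means bacterial, and ask each read for evidence. It happens that E. coli's Dam enzyme leaves 6-methyladenine about every 256 bases. Mammals have no Dam, and we can call the mark without knowing the bacterial genome. Go back to the raw signal, basecall with a 6-methyladenine model, and preserve the modification tags. Begin by demanding three confidently called sites per non-host read, at least half methylated, and check that almost no human-aligned reads would pass. Then recalculate depth, reassemble the selected reads, and look for the cluster in what should be a much simpler graph.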